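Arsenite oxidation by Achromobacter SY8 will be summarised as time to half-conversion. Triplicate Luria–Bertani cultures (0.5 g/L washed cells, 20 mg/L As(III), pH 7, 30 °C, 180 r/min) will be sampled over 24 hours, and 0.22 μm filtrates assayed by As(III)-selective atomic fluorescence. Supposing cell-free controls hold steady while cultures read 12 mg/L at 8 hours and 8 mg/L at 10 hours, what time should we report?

We start at 20 mg/L, so we want the time when 10 mg/L remains, provided that disappearance means oxidation. Let's check what else could remove As(III).

The filter discards cells along with any arsenic they hold. To explain a 10 mg/L loss, our 0.5 g/L of cells would need to retain 20 mg per gram, or 2% of their mass. Even with severalfold growth, that is implausible: arsenite is uncharged at pH 7 and sorbs weakly, and resistant bacteria pump it out. Retention should be a minor contribution.

Could the broth, shaking or membrane oxidise or bind arsenite, or could the broth distort the fluorescence reading? Our cell-free controls share these exposures and hold steady, which excludes appreciable abiotic loss over time. A constant proportional effect on recovery would cancel against the starting reading.

We can therefore read the decline as bacterial oxidation and interpolate. The concentration falls by 4 mg/L in two hours, and 10 mg/L lies midway between the readings. A first-order curve would give 8.9 hours, so the curve's shape hardly matters. We should report a half-conversion time of about 9 hours under these conditions.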